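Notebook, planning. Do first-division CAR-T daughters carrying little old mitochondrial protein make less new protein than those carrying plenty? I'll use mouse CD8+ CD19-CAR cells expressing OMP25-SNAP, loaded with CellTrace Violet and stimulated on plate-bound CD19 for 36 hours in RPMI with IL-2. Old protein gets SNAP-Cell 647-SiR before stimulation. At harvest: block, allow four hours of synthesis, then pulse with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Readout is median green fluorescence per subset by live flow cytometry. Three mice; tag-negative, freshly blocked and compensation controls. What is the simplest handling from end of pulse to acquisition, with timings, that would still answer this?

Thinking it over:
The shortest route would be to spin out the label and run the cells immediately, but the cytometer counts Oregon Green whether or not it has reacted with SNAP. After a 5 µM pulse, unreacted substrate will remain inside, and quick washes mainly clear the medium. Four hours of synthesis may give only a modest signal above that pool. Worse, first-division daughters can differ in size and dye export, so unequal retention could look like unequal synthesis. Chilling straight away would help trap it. A warm interval would let it out, but what would happen to the bound label meanwhile? My subsets are defined by how much old mitochondrial protein remains, which reflects destruction as well as inheritance. If old-low daughters destroy it faster, any warm time after the pulse becomes a degradation chase that dims them selectively. Identical timing wouldn't correct that.

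Whether this happens within an ordinary washout can't be worked out on paper. Measurements of this reporter in activated mouse CD8+ cells indicate that it can: autophagy begins removing green signal within about 30 to 60 minutes, most quickly in old-low cells. The evidence is narrow, but it fits my system closely. My blocked control can measure leftover dye, whereas it says nothing about label already lost.

I'll therefore wash three times cold, spinning five minutes at 4°C, and run the cells from ice within about half an hour of the pulse, with no warm rest. I'll read each subset against the same gate in the freshly blocked sample, and add washes or reduce the dye if the separation is poor.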